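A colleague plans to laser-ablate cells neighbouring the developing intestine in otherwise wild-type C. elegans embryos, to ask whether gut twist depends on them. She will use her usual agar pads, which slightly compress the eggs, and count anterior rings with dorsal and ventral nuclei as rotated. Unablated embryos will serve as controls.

The readout needs checking first. In unc-6, unc-40 and madd-2 mutants, defective rings can have normally placed nuclei. Neither the frequency of this nor its relevance to ablated or compressed embryos is established.

She should label membranes and image about 20 ablated and 20 control embryos on her pads, after rotation normally finishes. Each ring should be scored blind by nuclei and, separately, by boundaries against the dorsal and ventral midlines. If the scores agree even in unrotated rings, she can keep nuclei, tracking direction separately. If nuclei often conceal failures, she should use membranes.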